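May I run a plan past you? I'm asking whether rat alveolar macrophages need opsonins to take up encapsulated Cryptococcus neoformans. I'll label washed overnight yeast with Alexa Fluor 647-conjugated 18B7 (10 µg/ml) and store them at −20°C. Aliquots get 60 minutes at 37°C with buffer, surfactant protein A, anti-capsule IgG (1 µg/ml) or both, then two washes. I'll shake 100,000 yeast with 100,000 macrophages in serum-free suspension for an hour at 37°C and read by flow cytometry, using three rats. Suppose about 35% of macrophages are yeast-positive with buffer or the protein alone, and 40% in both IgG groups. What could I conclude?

I start with the label, because 18B7 is itself an opsonising IgG1 against the capsule. Attaching Alexa Fluor 647 normally leaves its Fc functional, and rat macrophages can recognise mouse IgG. At 10 µg/ml it is an ordinary opsonising dose, ten times the concentration of the IgG added later, and much should remain bound through washing. So my buffer group is already opsonised. Encapsulated yeast without opsonins are usually taken up poorly, making the label the likeliest source of much of that 35%.

Freezing could also damage the yeast and expose wall ligands, and flow cytometry counts attached yeast along with ingested ones. Both could inflate the signal, although I expect the antibody coating to matter most.

I therefore couldn't conclude that uptake is opsonin-independent, that IgG adds little, or that surfactant protein A is inactive. The rise to 40% only measures extra antibody on already coated yeast, and that coating could mask an effect of the protein. I would repeat with fresh yeast carrying a non-antibody label such as CFSE, keep an 18B7-coated group for comparison, and distinguish external yeast by staining after uptake. I would expect the buffer baseline to fall substantially and a clearer IgG effect to appear.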